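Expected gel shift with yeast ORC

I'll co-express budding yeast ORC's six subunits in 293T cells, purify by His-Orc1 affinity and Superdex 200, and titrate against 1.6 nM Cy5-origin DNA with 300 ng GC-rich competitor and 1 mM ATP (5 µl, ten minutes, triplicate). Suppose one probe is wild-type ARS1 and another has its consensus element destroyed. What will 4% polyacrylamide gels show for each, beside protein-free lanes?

Let's ask what this assay relies on. It was established with budding yeast ORC, which recognises the origin consensus when bound to ATP. That specificity resides in the subunits themselves, so making them in human cells should preserve it, and we are supplying ample ATP.

Could we be carrying human ORC, which binds DNA with little sequence preference, or incomplete yeast complexes? Either would have to make up much of the preparation to blur the comparison. With all six yeast subunits overexpressed, followed by affinity capture and sizing, that is unlikely.

Could the competitor swallow our ORC? We have 8 fmol of probe, roughly a nanogram or two, so competitor is in a few-hundredfold mass excess. However, GC-rich DNA offers few matches to the AT-rich consensus, so it should mainly suppress nonspecific binding.

We should see a single fast band in the protein-free lanes. With wild-type ARS1, that band should fade as a discrete, slow ORC–DNA band grows, probably over roughly nanomolar to tens of nanomolar ORC. The consensus mutant should remain mostly free across that range, with perhaps a weak shift or smear at the highest concentrations.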